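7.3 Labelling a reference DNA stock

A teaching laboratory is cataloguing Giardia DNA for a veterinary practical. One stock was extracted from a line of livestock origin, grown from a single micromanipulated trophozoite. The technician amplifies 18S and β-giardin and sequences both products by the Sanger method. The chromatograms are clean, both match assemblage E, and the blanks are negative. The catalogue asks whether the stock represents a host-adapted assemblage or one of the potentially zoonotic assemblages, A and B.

Accepting two matching loci is standard practice, and it falls short when a specimen may contain several assemblages. In faecal DNA, the 18S and β-giardin assays can both favour a host-adapted type and overlook B, leaving zoonotic status undetermined until an assay capable of exposing B succeeds.

This stock, however, descends from one cell. There is no co-infecting population for the primers to pass over, so the ordinary reading holds. The technician should catalogue it as assemblage E, host-adapted, and note the two supporting loci. No additional PCR is needed.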